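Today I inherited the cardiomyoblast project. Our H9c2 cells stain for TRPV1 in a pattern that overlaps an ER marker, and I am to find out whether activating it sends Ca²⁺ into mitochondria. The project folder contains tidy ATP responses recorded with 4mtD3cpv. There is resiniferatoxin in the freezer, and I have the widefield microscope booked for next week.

I need to think about signal size first. This channel should give a slow leak, with SERCA pumping much of it back, so the matrix may hardly move from about 0.1 µM. With a Kd near 0.6 µM, 4mtD3cpv could stay flat. Those ATP traces only establish that it sees big releases. I will give up the ratio and use mito-R-GECO1, whose reported Kd is about 0.14 µM.

1. I will transfect 48 hours ahead, including some coverslips with an ER sensor.
2. On those, I will titrate resiniferatoxin up to 10 µM. Its potency here is poorly defined, and I may well need the top dose.
3. I will image mito-R-GECO1 through RFP filters every 5 seconds, at room temperature, in Ca²⁺-free buffer containing 1 mM EGTA.
4. After a baseline, I will add agonist and follow it for several minutes. I must avoid preincubation, because by 30 minutes ER–mitochondria contacts decline and matrix Ca²⁺ falls, which would reverse my conclusion.
5. I will end with 1 µM ionomycin to verify a working sensor and remaining stores.
6. For each cell, I will subtract background and compute (F − F₀)/F₀, with F₀ as baseline. I will compare against time-matched vehicle and report the fraction responding.

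Separate coverslips will get 100 µM ATP as a positive control. For specificity, I will pretreat with 10 µM 5′-iodoresiniferatoxin, which should block most release, and also run it alone because it can lower the matrix signal. TRPV1 knockdown will help address off-target effects. A flat Fura-2 trace would not discourage me, since the cytosol may barely register this leak.

The case for this sensor rests on limited evidence, so I will run both probes on sister coverslips. I also need parallel matrix pH measurements, because alkalinization alone can brighten R-GECO1.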